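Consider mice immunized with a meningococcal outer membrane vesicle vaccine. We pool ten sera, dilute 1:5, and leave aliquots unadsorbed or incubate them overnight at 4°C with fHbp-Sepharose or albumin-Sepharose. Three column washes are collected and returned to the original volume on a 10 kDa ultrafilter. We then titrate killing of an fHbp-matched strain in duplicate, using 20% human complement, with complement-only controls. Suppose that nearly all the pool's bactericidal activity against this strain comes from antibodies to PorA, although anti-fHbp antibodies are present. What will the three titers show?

The adsorbed aliquots go through an overnight incubation, a column and an ultrafilter that the unadsorbed aliquot never sees, so we should ask whether handling alone could remove killing and make it look fHbp-dependent. To move the titer convincingly beyond the usual one-dilution variation in a twofold series, we would have to lose roughly three quarters of the anti-PorA activity.

That is unlikely here. Antibodies to PorA have no particular affinity for fHbp or Sepharose, and the washes recover what remains between the beads. IgG, at about 150 kDa, is well retained by a 10 kDa membrane and is stable overnight at 4°C, and returning to the original volume restores its concentration. Any loss of mouse complement is immaterial because we supply human complement. The albumin-Sepharose aliquot also undergoes the same handling, so a general loss would appear in both adsorbed samples and would not be assigned to fHbp.

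We therefore expect all three titers to be about the same, within roughly one twofold dilution, with no killing in the complement-only controls. The fHbp beads will remove anti-fHbp antibodies, but the anti-PorA antibodies that set the endpoint will pass through and kill as before. We would read this as showing that anti-fHbp antibodies, although present, are not needed for the pool's bactericidal titer against this strain.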